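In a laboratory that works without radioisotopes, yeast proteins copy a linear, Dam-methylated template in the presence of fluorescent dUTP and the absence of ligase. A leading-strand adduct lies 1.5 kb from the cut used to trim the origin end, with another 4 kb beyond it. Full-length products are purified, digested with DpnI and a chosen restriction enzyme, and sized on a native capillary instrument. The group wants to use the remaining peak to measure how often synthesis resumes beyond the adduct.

Start from what produces the peak. A re-primed daughter survives if its single-stranded gap covers every site cut. Lagging-strand daughters can also survive a nearby cut. If the farthest site is d nucleotides beyond the adduct, then

peak(d) = R(d) + L(d) + B,

where R is surviving restart signal, L is lagging-strand signal and B is replication-independent labelling. Native sizing cannot separate these terms.

L can be substantial at 20 nucleotides but becomes small by roughly 85, while some R persists. Therefore, build three different sites across that span and digest cumulatively. Those distances are qualitative guides from one system and need checking.

Distant cleavage cannot distinguish R from L, since both are duplex downstream. Their strands can. Recover the resistant full-length DNA from each digest and size it under denaturing conditions. R gives 1.5 kb and 4 kb minus the gap, whereas L gives fragments of a few hundred nucleotides.

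Choose the smallest d that removes those fragments and retains both long strands. Verify that both vanish without damage and without origin firing. Shorter gaps are lost, so R(d) is a lower bound.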